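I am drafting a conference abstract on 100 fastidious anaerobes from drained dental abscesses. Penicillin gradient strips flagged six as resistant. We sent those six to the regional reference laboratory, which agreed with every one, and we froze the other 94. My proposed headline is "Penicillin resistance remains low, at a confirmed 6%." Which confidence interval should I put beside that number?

Only the resistant isolates went to the reference laboratory. That shows your six positives are real, but the usual strip error with penicillin in these anaerobes runs the other way. MICs read low, and roughly half of resistant isolates can pass as susceptible. That proportion is too loosely known to use as a correction, and no interval accounts for it.

Send the other 94, or a random selection, for agar dilution on Brucella agar with 5% sheep blood, hemin and vitamin K, read at 48 hours anaerobically against the breakpoint you used. If a fraction q of them prove resistant, your estimate becomes 0.06 + 0.94q. With all 94 retested, a Wilson interval on the reference count is fine. Also give the missed isolates as a share of all reference-resistant isolates, for which the target is at most 3%.

If the deadline comes first, remove "low" from the headline. State that 6 of 100 were resistant by strip, that susceptible results were not verified, and that the real frequency could be considerably greater.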